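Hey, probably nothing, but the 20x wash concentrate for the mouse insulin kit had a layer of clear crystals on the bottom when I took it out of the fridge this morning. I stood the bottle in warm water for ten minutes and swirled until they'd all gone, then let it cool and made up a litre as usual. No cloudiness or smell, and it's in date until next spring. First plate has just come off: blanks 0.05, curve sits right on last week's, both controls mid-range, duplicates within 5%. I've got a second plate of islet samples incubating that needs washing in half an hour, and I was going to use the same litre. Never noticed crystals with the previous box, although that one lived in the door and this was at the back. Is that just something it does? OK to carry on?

Yes, carry on and use the same litre for the second plate. Crystals are normal in 20x wash concentrate, because the buffer salts become less soluble in the cold. The back of the fridge is usually colder than the door, which would explain why you didn't see them with the last box.

Warming and swirling until they dissolve is the standard fix. The only real mistake would have been pouring off concentrate with crystals still on the bottom, which changes the strength of the buffer. You dissolved everything first, and your blanks, curve, controls and duplicates all show that it's working. The salts won't come out again at 1x.

If there's any concentrate left, keep it in the door or set it out at room temperature ahead of the next run, and check the bottom before pouring.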